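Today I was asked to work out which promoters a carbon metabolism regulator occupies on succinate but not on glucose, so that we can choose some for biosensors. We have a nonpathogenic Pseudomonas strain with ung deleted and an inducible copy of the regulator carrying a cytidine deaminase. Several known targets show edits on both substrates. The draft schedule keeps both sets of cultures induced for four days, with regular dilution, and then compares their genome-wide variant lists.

The shortlist will rest on sites being absent from one list, so I need to think about what else could make a site disappear.

Four days sounds thorough because an edit passes to a cell's descendants. But I will be measuring a share of a population, and that share can peak within about a day and then slide at all the targets together. The likely reason is that edited cells get outgrown, though that is not proven. With no fresh editing, a growth deficit s scales the odds by 2^(−sg) over g generations. A hypothetical 10% deficit would halve them in ten generations. My two media could impose different costs, so a late harvest might manufacture the very difference I am looking for.

I therefore need a measured harvest time for each substrate.

1. I will check that the deaminase is highly active and sits on a short linker at the end opposite the DNA-binding domain.
2. I will grow three independent cultures per medium, induce around OD600 1.0, and dilute fivefold into fresh inducer every 12 hours. I cannot count on mild dilution to prevent the decline.
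3. I will store cells at every transfer and track the most edited base of several strong and weak targets by Sanger sequencing, covering times before, at and after 24 hours.
4. I will take each medium's peak pellets for roughly 100-fold genome coverage. If the pilot proves impossible, I will use 24 hours and record that the timing is untested.
5. Within each medium, I will keep variants shared by the replicates, subtract the parent, empty-vector and deaminase-only calls, and set aside sites common to unrelated regulators.
6. I will search 100 bases either side of promoter edits for a motif, and only then compare the lists.

Even at the peak, missing edits on glucose will not prove missing binding, and higher editing will not mean higher affinity. Each biosensor candidate needs a binding assay and a reporter test on both substrates.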